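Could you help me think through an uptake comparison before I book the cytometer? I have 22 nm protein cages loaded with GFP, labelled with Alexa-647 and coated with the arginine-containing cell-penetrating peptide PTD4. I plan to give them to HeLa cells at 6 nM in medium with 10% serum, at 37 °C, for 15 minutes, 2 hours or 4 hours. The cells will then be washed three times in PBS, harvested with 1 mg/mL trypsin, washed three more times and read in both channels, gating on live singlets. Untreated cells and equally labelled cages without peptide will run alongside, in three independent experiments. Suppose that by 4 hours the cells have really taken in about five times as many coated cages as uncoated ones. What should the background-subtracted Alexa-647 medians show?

The cytometer adds up fluorescence wherever it sits, so the first thing I would consider is whether coated cages could remain on the cell surface. Arginine-containing peptides bind heparan sulfate, and PBS alone removes them poorly. To turn a fivefold difference into tenfold, though, the residual surface signal would have to equal the whole internal signal from the coated cages. Your harvest works against that, because trypsin cuts after the arginines in PTD4 and strips the cell-surface proteins that anchor it, and three further washes carry the released material away. With around ten minutes of digestion at 37 °C, the remainder should be a small part of four hours' accumulation. It could matter more at 15 minutes, when little has entered.

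I would also ask whether handling or the cell interior could erase the signal. Trypsin cannot reach internalised cages in intact cells, and your live gate excludes leaky ones. Alexa-647 stays bright at endosomal pH, and its charged fragments leave cells slowly even if the protein is digested. Dye packed on a cage can self-quench, but equal labelling makes that similar for both preparations. GFP is more vulnerable to acid and competes with more autofluorescence, so its channel may be weaker and need not give the same ratio.

Serum may adsorb to the coat or trim some peptide, and the negatively charged dye may offset some of its charge. Those effects would change how much enters, however, and are already included in the fivefold difference you are supposing.

You should therefore see a background-subtracted Alexa-647 median roughly five times higher for coated than uncoated cages at 4 hours. Expect the signal to rise from 15 minutes through 2 and 4 hours, with the earliest ratio least reliable. That will measure total uptake, including cages still in endosomes, and you can book the cytometer with the plan as it stands.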